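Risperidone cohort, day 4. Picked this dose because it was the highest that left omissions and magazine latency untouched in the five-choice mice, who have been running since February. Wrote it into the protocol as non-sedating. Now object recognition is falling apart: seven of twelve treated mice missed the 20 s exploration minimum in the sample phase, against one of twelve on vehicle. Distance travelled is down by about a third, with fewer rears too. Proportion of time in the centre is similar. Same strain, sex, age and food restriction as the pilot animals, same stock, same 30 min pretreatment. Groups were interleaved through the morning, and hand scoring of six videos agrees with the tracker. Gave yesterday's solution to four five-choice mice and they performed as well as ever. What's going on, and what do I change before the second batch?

Most likely the dose really does suppress spontaneous exploration. Overtrained, food-rewarded responding can withstand doses that reduce locomotion and rearing, so your pilot only established that it spares five-choice performance. The pilot mice may also be less sensitive, through months of handling or tolerance from earlier dosing. Your checks make anxiety, tracking error and an overstrength solution unlikely.

Before the second batch, I would do the following.

1. Put some five-choice mice in the arena on drug or vehicle. If activity falls by about a third, the task explains it. If not, suspect their history.

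2. Test vehicle and a quarter, half and the full dose in spare drug-naive mice, about six each, at 30 minutes. Choose the highest that preserves distance, rearing and object exploration.

3. Handle the batch for a week, with saline injections and two or three ten-minute arena habituations.

4. End the sample phase at 20 s of accumulated exploration, capped at ten minutes, so object exposure is matched.

If no useful dose spares exploration, inject straight after the sample phase and test at 24 hours, provided controls discriminate at that delay. That changes the question to consolidation.

Amend "non-sedating" in the protocol and report batch one separately with its exclusions, since the five treated mice that passed are a selected group.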